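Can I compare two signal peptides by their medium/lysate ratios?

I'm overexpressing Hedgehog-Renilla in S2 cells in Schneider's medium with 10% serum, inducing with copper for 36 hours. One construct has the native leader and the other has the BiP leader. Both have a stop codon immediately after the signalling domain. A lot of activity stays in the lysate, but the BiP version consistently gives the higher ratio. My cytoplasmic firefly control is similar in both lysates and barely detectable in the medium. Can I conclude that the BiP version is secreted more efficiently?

Yes. These ratios can mislead with full-length Hedgehog, which needs cholesterol to cleave itself. Fly cells make no sterols, so serum alone can leave overexpressed precursor stuck inside them. Your constructs stop after the signalling domain, however, which makes them both HhN. Neither undergoes that reaction, and extra cholesterol should make little difference. Substantial lysate activity is expected because HhN accumulates in the endoplasmic reticulum and Golgi, and your firefly readings argue against leakage. Keep your medium, subtract the blanks, and compare medium/lysate ratios across independent transfections as usual.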